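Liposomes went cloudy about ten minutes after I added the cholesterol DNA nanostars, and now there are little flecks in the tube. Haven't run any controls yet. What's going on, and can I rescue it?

Most likely the nanostars are bridging liposomes, with cholesterols on different arms entering different membranes. Magnesium-driven liposome aggregation or nanostar self-aggregation are the other candidates.

1. Mix liposomes with nanostar buffer alone. If they cloud, lower the magnesium, especially with anionic lipids.
2. Check nanostars without liposomes, ideally on a gel. Aggregates call for fewer cholesterols or no sticky ends.
3. Try cholesterol-free nanostars with liposomes. If all three controls are clean, bridging is likely, so use one cholesterol per star or add 2 to 5 mol% PEG lipid.

For a rescue, dilute an aliquot fivefold in magnesium-free buffer with matched osmolarity and sodium salt, and pipette gently. Salt-induced clumps may disperse, but bridged or fused vesicles rarely recover. I'd remake it with tenfold fewer nanostars, added slowly while mixing.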